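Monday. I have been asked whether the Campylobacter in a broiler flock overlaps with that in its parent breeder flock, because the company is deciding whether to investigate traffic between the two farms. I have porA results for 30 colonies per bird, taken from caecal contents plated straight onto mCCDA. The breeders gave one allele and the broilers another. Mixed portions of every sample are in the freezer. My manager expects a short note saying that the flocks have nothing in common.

"Nothing in common" is a claim of absence, so what could these colonies have missed? I am tempted to cap other types at 1 − 0.05^(1/30), about 10%, but that applies only to pickable colonies. Abundant types often grow on the plate without appearing among picks, and a unanimous set can come from a type with only about a fifth of the direct reads. The broiler allele could even be the breeders' commonest. Further picking would repeat the bias, so I need to sequence the populations themselves.

1. I will use the frozen portions and harvest all growth from the original plates, confluent patches included. If those are gone, I will request fresh samples, mix each, freeze half and plate half.
2. I will extract DNA from sweeps and frozen contents, bead beating the latter, and try a tenfold dilution against inhibition.
3. I will amplify the porA short variable region in triplicate with a high-fidelity enzyme and sequence deeply, alongside blanks and a known mixture.
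4. I will infer exact variants, allowing different lengths, then drop chimeras, sequences with stop codons and anything with ten or fewer reads overall.
5. After checking that rarefaction curves flatten, I will subsample to equal depth.
6. I will compare direct and sweep proportions by Bray–Curtis dissimilarity, 1 − Σ min(pᵢ, qᵢ). They can diverge, so abundance comes from direct reads and culturability from sweeps.
7. For each unpicked type at frequency p, I will calculate (1 − p)^30. A tiny value points to systematic disagreement.

Only then can I compare flocks. A rare shared variant might be barcode cross-talk. An abundant one deserves follow-up, although a porA match proves neither strain identity nor transmission. Evidence on picking bias is narrow and reads may carry PCR bias, so I will apply no correction factor. Today's note will say that overlap remains unresolved.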